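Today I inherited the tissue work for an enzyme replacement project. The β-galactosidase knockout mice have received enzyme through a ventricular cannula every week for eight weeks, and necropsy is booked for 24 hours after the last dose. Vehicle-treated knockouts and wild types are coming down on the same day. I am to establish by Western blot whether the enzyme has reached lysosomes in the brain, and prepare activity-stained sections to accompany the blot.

The one-day interval deserves a moment's thought. It causes trouble when someone gives a single ventricular dose and looks for activity in neurons. At that stage staining is mainly perivascular, and hippocampal neurons need about 48 hours, so an early blank can be mistaken for failed delivery.

My animals have been dosed for eight weeks. The earlier injections have had ample time to reach cells, and with an intracellular half-life of around nine days, at least in fibroblasts, a good share should carry over from week to week. Mature enzyme is detectable a day after the last of a series of doses. I will keep the booking and proceed as follows.

1. I will collect all groups as scheduled, handling them identically and noting which side held the cannula.

2. I will divide each brain, freezing tissue from one half for the blot and preparing the other for X-gal. I will use the same sides throughout.

3. I will load equal amounts of protein from treated and vehicle mice, with a lane of the injected preparation to mark the precursor. The vehicle lanes will reveal nonspecific bands.

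4. I will look for the mature form, about 20 kDa smaller than the precursor. Because the cleavage happens in lysosomes, a mostly mature signal will support lysosomal arrival.

5. I will stain sections from all groups together and assess neuronal layers and vessels separately, taking the expected pattern from wild types and the background from vehicle knockouts.

6. I will base any statement about cell type on the sections, since a homogenate mixes all the cells together.

My report will describe delivery accumulated over the whole course, without attributing it to the final injection. If the signal is poor, I will take that seriously and check the cannulas, the enzyme and the assay, since another day would add little after weeks of treatment.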